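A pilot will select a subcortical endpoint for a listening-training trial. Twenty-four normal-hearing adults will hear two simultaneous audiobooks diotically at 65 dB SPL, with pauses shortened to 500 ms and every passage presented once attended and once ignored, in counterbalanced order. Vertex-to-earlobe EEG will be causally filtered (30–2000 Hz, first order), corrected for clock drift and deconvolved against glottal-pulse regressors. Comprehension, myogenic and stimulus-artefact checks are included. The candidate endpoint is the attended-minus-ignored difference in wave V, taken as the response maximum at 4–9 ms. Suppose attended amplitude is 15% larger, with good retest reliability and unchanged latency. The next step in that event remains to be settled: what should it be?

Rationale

The endpoint is useful only if the difference arises below the cortex. Wave V to continuous speech is a fraction of a microvolt, so a 15% increase amounts to a few tens of nanovolts at most, and small contaminants need consideration.

Acoustic differences are an unlikely cause, because each passage serves in both conditions with order counterbalanced. Stimulus artefact should be equal across conditions and is checked, as is muscle activity, which could otherwise vary with effort. Clock drift is corrected and would not favour the attended stream.

Slow neural activity is harder to dismiss. Cortical responses to speech are commonly much larger than wave V and change substantially with attention. A first-order 30 Hz high-pass still transmits about a sixth of the amplitude at 5 Hz and a third at 10 Hz, so the surviving attention effect could readily match the observed difference. Causal filtering prevents the filter from moving late activity earlier, but glottal pulses cluster within syllables, and deconvolution separates their contributions only insofar as the linear model holds. Cortical responses to onsets and envelope changes, which the regressor does not fully describe, can therefore leave a broad offset at early and even negative lags. A maximum taken at 4–9 ms counts that offset as wave V. Unchanged latency is just what an offset would produce, and stable cortical attention would give good retest reliability.

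The next step is therefore to reanalyse the existing recordings before adopting the endpoint. Wave V should be measured from peak to following trough after a causal high-pass near 150 Hz, and the attended-minus-ignored waveform inspected from negative lags onward. True gain should preserve roughly the same percentage increase and give a difference shaped like wave V, whereas an offset should begin too early and largely disappear with filtering. Cortical leakage is unproven but appears more likely than not, and the endpoint should enter the trial only if the enhancement survives.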